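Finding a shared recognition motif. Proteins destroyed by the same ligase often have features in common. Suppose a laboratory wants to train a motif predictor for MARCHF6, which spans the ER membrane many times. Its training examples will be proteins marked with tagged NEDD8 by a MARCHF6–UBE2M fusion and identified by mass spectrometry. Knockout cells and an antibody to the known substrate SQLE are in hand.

The customary design removes only the RING, but preserving the membrane architecture can leave an expressed fusion that barely labels anything. The predictor would then learn background. Short cytosolic fragments can label even membrane-anchored substrates, so build three RING-free fusions: a minimal candidate binding region, a longer fragment, and the full deletion. Collect training data only from those that increase both total NEDD8 conjugates and SQLE modification over unfused ligase. This pilot is essential because the advantage of fragments is known for just one ligase, and they may miss recognition within the bilayer.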